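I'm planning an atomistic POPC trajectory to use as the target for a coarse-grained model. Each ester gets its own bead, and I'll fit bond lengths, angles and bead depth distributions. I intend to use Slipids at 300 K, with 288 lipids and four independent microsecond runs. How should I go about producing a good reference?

Best answer: People will ask about sampling, but four microseconds should be ample for these local distributions.

You are, however, copying fine internal geometry from a model that has been revised in one place. Such revisions can push error into connected parts, where whole-system checks miss it.

For you, those parts are the ester beads. Fit them to a distorted reference and your model could treat two unequal positions as equivalent.

That is the risk with Slipids 2020. Headgroup and glycerol order improve and area per lipid holds steady, but POPC's esters end up level, the sn-1 C2 and C3 hydrogens split, and that chain's order error roughly quadruples. Altered chain attachment is probably responsible.

Make the original your default. Before production, run each version for about 200 ns with 1.4 nm cutoffs. Compare order with NMR chain by chain, and look for upper sn-1 splitting over 0.02. Measured from the bilayer center, |z(sn-2)| − |z(sn-1)| should, on structural grounds, be positive beyond its block-averaged error. Fit your ester beads to the version that passes.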